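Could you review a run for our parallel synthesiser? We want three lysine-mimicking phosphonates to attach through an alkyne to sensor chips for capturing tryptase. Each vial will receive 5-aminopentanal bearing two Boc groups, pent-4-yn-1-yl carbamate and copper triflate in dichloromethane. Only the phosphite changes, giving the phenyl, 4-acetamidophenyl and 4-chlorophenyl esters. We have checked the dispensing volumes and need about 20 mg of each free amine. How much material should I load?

Change the aldehyde to 5-azidopentanal before calculating any loads. A second Boc group prevents the cyclisation that spoils the mono-Boc compound, but the Lewis acid may remove it again, and you should expect no more than 5% from this Birum-Oleksyszyn condensation. Automation will not alter that. With the nitrogen carried as an azide, about 60–70% is realistic. Avoid phthalimide too, since hydrazine can cleave your esters.

1. Away from the instrument, heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before the product meets dichloromethane, acid or copper. Small organic azides can explode, so keep batches small, use a shield and never distil them.
2. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature.
3. Program each vial separately for 16 hours at room temperature with the aldehyde, carbamate and phosphite. Use catalytic copper(II) triflate in dichloromethane for the phenyl ester, and boron trifluoride etherate in acetonitrile for the 4-acetamidophenyl ester. The 4-chlorophenyl ester is an extrapolation, so screen catalysts and solvents in spare vials. Keep reductants out of the copper reactions to avoid azide-alkyne cycloaddition.
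4. Shake each purified product with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature. Include water to hydrolyse the iminophosphorane, then filter off the resin.
5. Confirm by infrared spectroscopy that the azide has gone, and by NMR and mass spectrometry that the alkyne and both aryl esters remain.

The expected yield rests on few examples and covers only the condensation, so pilot the reduction as well. For each vial, divide the moles you need by the product of the fractional yields.

Before interpreting chip signals, run progress curves and jump dilution with tryptase, and include an inhibitor-pretreated control. Capture alone does not establish irreversible binding.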